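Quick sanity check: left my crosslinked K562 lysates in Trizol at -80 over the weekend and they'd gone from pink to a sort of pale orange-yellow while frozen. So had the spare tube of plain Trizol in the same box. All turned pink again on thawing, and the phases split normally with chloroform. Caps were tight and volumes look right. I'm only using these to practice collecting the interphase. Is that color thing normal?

Yes, that's normal. Trizol commonly turns orange or yellowish when frozen and goes pink again on thawing, most likely because freezing changes the dye's chemical surroundings. Your plain tube did the same, so it has nothing to do with the cells or crosslinking, and a weekend at -80 is routine storage. With the color back and the phases splitting properly, go ahead and use them.

For collecting the interphase, it's easiest to remove the aqueous layer first, then slide a gel-loading tip down the wall and draw off the organic phase slowly, leaving the interphase in the tube.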